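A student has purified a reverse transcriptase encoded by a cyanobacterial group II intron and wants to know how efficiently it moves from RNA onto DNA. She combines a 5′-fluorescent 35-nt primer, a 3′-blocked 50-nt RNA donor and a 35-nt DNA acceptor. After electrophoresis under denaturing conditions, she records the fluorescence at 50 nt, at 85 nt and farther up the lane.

Question 1. How does signal at 85 nt arise?

Answer. Donor plus acceptor gives that length. So could a jump into the interior of another donor, or free primer initiating directly at a donor's end (35 + 50). Even jumps to the blocked end are possible, giving about 100 nt. Length therefore cannot establish that DNA was copied.

Question 2. What should she measure and calculate?

Answer. She should quantify every longer region (I), cut it out, and sequence it without selecting for acceptor. Of all its reads, fraction c start with a properly primed, full donor copy, and fraction a have that copy followed by acceptor. Percent switching is 100 × Σ(I × a) / [U + Σ(I × c)], where U is full-length unswitched signal, including non-templated additions.

Question 3. When would fluorescence alone suffice?

Answer. It suffices once both sequencing and a no-acceptor lane show negligible side products under her conditions. Evidence for mixed bands rests on one enzyme and the formula is unvalidated, so she needs those checks. Until then, the longer-product fraction is an upper bound.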